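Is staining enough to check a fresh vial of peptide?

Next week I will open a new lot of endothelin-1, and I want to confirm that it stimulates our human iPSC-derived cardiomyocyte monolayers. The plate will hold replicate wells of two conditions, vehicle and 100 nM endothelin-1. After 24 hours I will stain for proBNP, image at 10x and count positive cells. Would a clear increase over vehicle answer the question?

Yes, it would. Counting proBNP-positive cells becomes unreliable when you use a flat result to declare a test compound inactive, since moderate rises in NPPA or NPPB can go undetected. That decision calls for qPCR of both genes. Your only treatment is 100 nM endothelin-1, a strong stimulus that this stain does detect, and you are simply asking whether it worked.

Fix and stain both conditions together, and acquire the images with identical exposure settings. Apply one positivity threshold to the whole plate. For each well, divide the number of proBNP-positive cells by the number of cells scored, then compare the treated wells with vehicle. Look for a separation that clearly exceeds the scatter between replicate wells.

If your software also reports morphology, do not make enlargement a condition of passing. Endothelin-1 can stimulate these cells while their area stays the same and their F-actin fiber area falls.

If the positive fraction rises clearly, record the stimulation as successful and start using the lot.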